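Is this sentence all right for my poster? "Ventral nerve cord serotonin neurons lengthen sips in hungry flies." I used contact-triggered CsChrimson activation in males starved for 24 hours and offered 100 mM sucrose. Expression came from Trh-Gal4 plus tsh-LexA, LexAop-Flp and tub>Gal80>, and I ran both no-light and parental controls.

It claims too much. That genotype can also label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells resemble sugar-responsive neurons in position, so they might explain your result, though that is untested. Co-stain several brains for serotonin and your effector's tag, and count both clusters. Unless they are unlabeled, write: "Joint activation of nerve cord, SEL and PLP serotonin neurons lengthens sips in starved males." Name the cord alone only after the effect survives confirmed removal of brain expression.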